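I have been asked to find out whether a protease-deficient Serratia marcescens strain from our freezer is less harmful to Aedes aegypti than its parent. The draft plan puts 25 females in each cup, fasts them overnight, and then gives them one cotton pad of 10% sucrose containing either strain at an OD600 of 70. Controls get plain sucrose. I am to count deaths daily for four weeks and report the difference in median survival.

That pad is all they have to drink, so I would be measuring water restriction along with infection. The controls cannot correct for this, since their sucrose doubles as clean water. Nor can I assume it cancels between strains. Water might add a few days with the parent but well over a week with a weakened strain, so the draft could hide much of the attenuation. Those sizes rest on thin evidence, and I should measure my own.

I will give every cup, controls included, a second pad of sterile water, changed daily and too far away to wick. Sugar pads will share one renewal schedule, and exposed cups will get no clean sugar. From the same cohort, I will keep matched cups without water for all three treatments.

Water could reduce bacterial intake, so I will plate about six guts per group from spare cups at 24 to 48 hours, and again later. Then I will subtract each treatment's median without water from its median with water, test the strain-by-water interaction allowing for cup and cohort, and report the conditions separately.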